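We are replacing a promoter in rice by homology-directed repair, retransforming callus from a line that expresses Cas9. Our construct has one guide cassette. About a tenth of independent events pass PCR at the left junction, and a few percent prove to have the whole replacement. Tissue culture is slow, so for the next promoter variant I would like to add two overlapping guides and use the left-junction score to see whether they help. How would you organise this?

Keep the one-cassette design for production, because it already works well. In Arabidopsis, supplementing an effective guide can leave cutting unchanged and cost most of the precise insertions, even as junction positives remain plentiful. Your proposed score would miss such a loss. That evidence is narrow, reports from other groups conflict, and rice may behave differently, so treat the three-guide version as a side experiment.

1. Divide one callus batch between the two designs, using the same donor.
2. Measure indels in about twenty independent events from each to learn whether the additions increase cutting.
3. Log junction positives, but call a replacement precise only if primers beyond both homology arms give the full-length product and its sequence is correct.
4. Allow 3/p events for a 95% chance of one success at precise rate p. At 2%, that is 150, and a reliable comparison will need more.
5. Apply Fisher's exact test to the precise counts.

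Switch designs only if complete replacements increase. Otherwise, save extra guides for targets where one performs poorly.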